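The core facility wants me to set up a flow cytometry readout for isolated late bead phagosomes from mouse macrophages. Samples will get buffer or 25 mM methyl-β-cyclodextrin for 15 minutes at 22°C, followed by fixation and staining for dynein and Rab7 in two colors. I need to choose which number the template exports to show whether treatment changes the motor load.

A two-color ratio is tempting, but extraction roughly halves Rab7 and flotillin while dynein merely becomes less clustered. I'd be exporting a spurious doubling. Instead, I'll gate single beads by scatter, collect equal numbers, and compare each channel's background-corrected median with mock. Since findings vary among labs, I'll verify the pattern on independent preparations here. If both channels dim, I'll call it motor loss. If only Rab7 dims, I'll export dynein per phagosome, then check clustering by microscopy and activity by motility on unfixed material, because the cytometer shows neither.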